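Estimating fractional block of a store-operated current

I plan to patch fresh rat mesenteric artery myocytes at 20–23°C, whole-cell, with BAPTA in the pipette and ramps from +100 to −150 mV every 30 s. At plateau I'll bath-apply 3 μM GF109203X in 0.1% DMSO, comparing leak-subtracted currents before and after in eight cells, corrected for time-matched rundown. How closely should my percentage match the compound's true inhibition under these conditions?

Let's follow the myocyte from break-in. BAPTA diffuses in, captures calcium leaking from the stores, and over several minutes the current develops. The chelator keeps the stores from refilling, so the cell is still depleted when we add the drug. Meanwhile it is losing soluble contents to the pipette, and the current may fade. Uncorrected, that would look like block, but our time-matched recordings measure it. A brief ramp every 30 s adds little stress while the seal holds.

Next the cell meets 0.1% DMSO, about 14 mM. Could that change the current itself? To distort a substantial block, it would need to shift the current by tens of percent, and at this concentration we would expect roughly a few percent at most. Putting vehicle in the rundown recordings absorbs even that.

Now GF109203X crosses the membrane and inhibits protein kinase C. Phosphate already on its targets must be removed before the current falls, which may take minutes at room temperature. Reading the first ramp would underestimate inhibition, but we can watch the response settle and read the new plateau.

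So our percentage should closely match the true inhibition under these conditions, with no large bias expected in either direction. As a rough estimate, the mean of eight cells should fall within about ten percentage points, mostly because small currents and rundown vary between cells. We can go ahead as planned, comparing settled currents at a fixed voltage such as −80 mV.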